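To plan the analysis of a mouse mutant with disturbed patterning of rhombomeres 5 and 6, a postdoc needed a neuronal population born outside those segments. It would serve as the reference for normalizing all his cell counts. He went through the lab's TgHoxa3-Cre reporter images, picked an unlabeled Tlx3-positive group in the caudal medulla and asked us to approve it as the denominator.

Trace the proposed reference group with MafB-Cre before normalizing anything to it. That driver covers r5 and all of r6, whereas TgHoxa3-Cre omits caudal r6. The group could therefore come from the very territory the mutation disturbs. If it shrinks along with the populations of interest, the ratios will conceal real losses.

Put both drivers and Egr2-Cre on the same reporter in separate crosses. At around E11.5, find the r5/r6 boundary from the Egr2-Cre stripe and verify how far past it each domain extends. Support for the precise limits is modest, so local mapping is necessary. Then score, per animal, the proportion of the group's Tlx3-positive cells that carry the reporter.

Labeling with every driver would indicate r5, and labeling with all but Egr2-Cre would indicate rostral r6. Here the concern is labeling with MafB-Cre only, which suggests caudal r6 unless late Cre expression explains it. In that case, choose another reference. The group meets his requirement on origin only if it stays negative under verified MafB-Cre coverage.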